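A cell biologist would naturally assume that inhibiting the enzyme AKT leaves its abundance alone, making total AKT a safe reference for its phosphorylated form. Yet long exposure to some inhibitors lowers the total, for reasons unknown. Halving it doubles the ratio without any added phosphorylated protein.

A skin researcher might equally trust the unlit side of a mouse ear repeatedly exposed to ultraviolet light. Its deep pigment declines, however, so the lit side's gain looks too large. Each investigator is measuring against something that the treatment has lowered.

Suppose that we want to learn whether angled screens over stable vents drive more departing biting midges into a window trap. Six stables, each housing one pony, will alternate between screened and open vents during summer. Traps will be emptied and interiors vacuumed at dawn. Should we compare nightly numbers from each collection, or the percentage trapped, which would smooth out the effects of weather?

The percentage uses a reference that the intervention could reduce, and any such reduction will pass for a benefit. Midges left indoors are the counterpart of total AKT or the unlit skin, although only the arithmetic is shared. If screens admit fewer midges and the indoor count falls disproportionately, we would wrongly conclude that more were driven to the window.

Compare the numbers. In mosquito huts, baffles can raise the trap's share while its catch is level or lower. That finding varies between laboratories, and in midges it is a possibility to be tested. Estimate screened-to-open ratios, with confidence intervals, for trap, interior and total counts. Run both configurations each night, and handle weather by including date in the model alongside stable. A larger trap catch with a sustained total would support diversion. A fall confined to the interior should be reported as no demonstrated improvement in trapping, possibly reflecting reduced entry.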